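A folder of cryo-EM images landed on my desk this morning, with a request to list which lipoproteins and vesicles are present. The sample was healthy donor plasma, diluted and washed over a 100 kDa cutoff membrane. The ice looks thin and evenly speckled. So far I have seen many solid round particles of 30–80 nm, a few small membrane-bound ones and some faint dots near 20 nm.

This is how I should expect a good grid to look. Plenty of plasma protein survives washing on that membrane, and its speckle hides LDL, so few visible dots need not mean little LDL. I will list VLDL, occasional vesicles and putative LDL only. I won't request a 35 nm size exclusion cleanup to confirm the dots, since LDL would be depleted along with the background. Confirmation needs separately isolated LDL. Nobody knows the hidden fraction, but I could test for masking by comparing equal LDL additions to buffer and this preparation.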